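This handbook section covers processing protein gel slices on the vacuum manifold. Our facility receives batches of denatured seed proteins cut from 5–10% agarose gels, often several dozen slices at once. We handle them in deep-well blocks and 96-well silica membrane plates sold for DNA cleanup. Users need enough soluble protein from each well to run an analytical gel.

1. Bring slices to 5 M NaI and 1 M NaCl, just below pH 5, to promote binding.
2. Add fresh DTT to 1% before heating. Otherwise protein tends to stay on the silica, possibly through oxidative crosslinking, and DTT at elution is insufficient.
3. Heat until just dissolved, load, and rinse with absolute ethanol, which keeps protein bound.
4. Elute with 0.1% SDS in 20 mM Tris, pH 8, because Tris alone fails.
5. Check known loads with and without DTT, since the limited evidence comes from spin columns.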